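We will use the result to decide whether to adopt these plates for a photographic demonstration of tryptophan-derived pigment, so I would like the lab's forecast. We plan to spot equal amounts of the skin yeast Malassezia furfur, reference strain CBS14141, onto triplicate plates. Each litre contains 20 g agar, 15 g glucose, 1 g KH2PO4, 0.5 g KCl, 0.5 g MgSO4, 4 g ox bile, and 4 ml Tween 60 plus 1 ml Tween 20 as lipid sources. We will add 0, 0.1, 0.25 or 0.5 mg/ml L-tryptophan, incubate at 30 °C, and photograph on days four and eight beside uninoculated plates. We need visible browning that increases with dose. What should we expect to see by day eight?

Tryptophan is both your pigment precursor and the only deliberately added nitrogen source. That favours the demonstration, because M. furfur makes brown indole pigments most readily when it depends on tryptophan for nitrogen. It removes the amino group, leaving indolepyruvate, which reacts further to give coloured products. Higher doses may also support more growth, so darker spots need not mean more pigment per cell, but you only need a visible dose response.

Ox bile could complicate this, since it carries nitrogen in glycine and taurine conjugates and has its own tan colour. However, those conjugates are a much less accessible supply than peptone or ammonium, so I doubt they would suppress pigmentation. They may help the zero-dose spots grow a little, along with reserves in the inoculum. The tint is the same at every dose, and your uninoculated plates will show it.

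Glucose can brown with amino acids, and tryptophan can yellow in light. Both processes should be slight over eight days at 30 °C in an incubator, particularly as the monobasic phosphate tends to keep the medium mildly acidic. The Tweens supply the fatty acids this yeast cannot make, and although they may help pigment spread into the agar, a halo would still photograph well.

That leaves the amount of precursor. Your doses are about 0.5, 1.2 and 2.4 millimolar, and a 25 ml plate at the highest would hold 12.5 mg. Tryptophan can diffuse a centimetre or two over this period, so each spot draws on far more than the agar beneath it. Converting a modest fraction into strongly absorbing products should be visible, although the lowest dose may be faint.

By day eight, I expect pale, limited growth without tryptophan and progressively deeper tan to brown colour in and around the supplemented spots, strongest at 0.5 mg/ml and clearer than on day four. I am reasonably confident of that ordering, though less sure of the exact shades. Go ahead with the plates as planned.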